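A desalting column can decide which fuel looks best for protein synthesis in yeast extract. Creatine phosphate wins after desalting, but fructose bisphosphate can win in crude extract, probably because the column removes small molecules needed for glycolysis.

An injection site can similarly decide between vaccines. In mice, an HIV envelope protein can barely stimulate rare B cells when injected into muscle, where mRNA works, possibly because it loses its shape. The same dose works in the abdominal cavity.

In both cases, equal treatment handicaps one contender.

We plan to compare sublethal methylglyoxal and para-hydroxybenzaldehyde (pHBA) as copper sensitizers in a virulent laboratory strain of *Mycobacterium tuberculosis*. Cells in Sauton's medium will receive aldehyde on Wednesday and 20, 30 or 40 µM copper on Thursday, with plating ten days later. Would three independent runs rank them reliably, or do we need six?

| Contenders | Common choice | Underrated |
|---|---|---|
| Fuels | Desalting | Fructose bisphosphate |
| Vaccines | Muscle injection | Protein |
| Aldehydes | Pretreatment | Methylglyoxal |

The last entry is known from observation, and the analogy alone would not supply it. Six runs would merely make us more confident in rejecting a working sensitizer.

**Key point:** Timing can reverse the effect. Methylglyoxal sensitizes when added with copper but protects as a pretreatment. pHBA sensitizes as a 24-hour pretreatment but appears protective when added with copper.

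**What to do:** Keep 1.2 mM pHBA on Wednesday and move methylglyoxal to Thursday. Include time-matched untreated, copper-only and aldehyde-only wells for both schedules. Then begin with three independent runs, checking that each effect's direction repeats.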